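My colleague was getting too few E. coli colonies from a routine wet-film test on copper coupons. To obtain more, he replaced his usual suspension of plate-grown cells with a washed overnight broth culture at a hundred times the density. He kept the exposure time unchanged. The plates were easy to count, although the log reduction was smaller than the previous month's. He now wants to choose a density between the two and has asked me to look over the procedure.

The change most likely to matter is the move to broth. Liquid-grown E. coli withstand copper better than agar-grown cells, so an intermediate density probably will not restore the old kill. He should return to plates, harvest more of them, and make every suspension in 1/500 nutrient broth. Last month's result is also a poor benchmark, as separate experiments can differ by around one log.

Blaming density is natural, because cells bind dissolved copper. On the metal, however, log reduction seems to change little between 10^5 and 10^9 cfu/mL. Continued ion release and killing by contact might explain this, though that is untested. A hundred times more cells should simply leave about a hundred times more survivors.

For the repeat, he should incubate inert controls for as long as the copper and calculate R = log10(control count / copper count). The density he needs is the desired survivor count × 10^R divided by film volume. For 8,000 survivors from 0.4 mL at R = 3, that is 2 × 10^7 cfu/mL.

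He must also check the prediction, because the evidence is slight and not all laboratories agree. I recommend running that density alongside tenfold lower and higher ones, from each of three or more independent cultures. He should fit R against log10 density and ask whether the slope's confidence interval rules out a change large enough to affect his conclusions. Coupons yielding nothing give only minimum values of R.

If the kill itself needs adjusting, he should vary contact time, using his own cells and fresh coupons prepared alike. He should also show that recovery halts killing by adding a few cells to saline, fresh recovery medium and copper-exposed recovery medium, then comparing survival. Full-strength nutrient broth is a sensible candidate.

Finally, his write-up should declare the heavier inoculum as a departure from the standard. This reasoning should not be presumed to cover other species, dry tests, dissolved salts or exhaustible coatings.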